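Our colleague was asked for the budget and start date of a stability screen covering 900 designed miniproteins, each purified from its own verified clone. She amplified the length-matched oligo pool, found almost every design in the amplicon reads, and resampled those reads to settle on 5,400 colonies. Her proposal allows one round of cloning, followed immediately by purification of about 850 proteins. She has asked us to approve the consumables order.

Approving this order could leave us with supplies for 850 proteins, clones for about half the designs, and no time to replace the rest. Her simulation assumes that abundances survive cloning, which can distort even a balanced, length-matched pool. A reserve for extra picking offers little protection, since it mostly buys duplicates of abundant designs.

The order should follow from what actually grows. She should obtain independent transformants far exceeding 5,400, with brief outgrowth, then set aside picking plates and scrape the much larger remainder. Sequencing those plasmids with minimal amplification gives each design's share, p. Individually sequenced pilot clones give the pure, readable fraction, u, and the perfect fraction among those, q.

Summing 1 − (1 − u·p·q)^N over all 900 designs, with zeros for unseen ones, gives the expected number available after N picks. That total should set the order. Any shortfall needs time and money for recloning or a smaller replacement pool.

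Half is only a thinly supported planning allowance. Her plates may show that this pool cloned evenly.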